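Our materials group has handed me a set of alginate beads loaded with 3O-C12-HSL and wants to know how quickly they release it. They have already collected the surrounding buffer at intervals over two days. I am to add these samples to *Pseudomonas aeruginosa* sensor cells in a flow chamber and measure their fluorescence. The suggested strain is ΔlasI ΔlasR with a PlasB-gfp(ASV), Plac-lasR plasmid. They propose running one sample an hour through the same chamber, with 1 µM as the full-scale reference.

With chromosomal lasR gone, this whole assay hangs on a lac promoter. That cassette can produce no detectable LasR activity in *P. aeruginosa*, and I could end up reporting that the beads release nothing when the cells simply cannot sense it.

So I'll begin with four cultures: the proposed sensor and a lasR-intact ΔlasI host with the same plasmid, each given solvent or 1 µM standard for roughly six hours. A bright wild type would prove nothing about the cassette. I'll use the lasR-intact host unless the other clearly responds. Should the deletion prove essential, lasR will need a promoter validated in our strain, followed by the same test.

Hourly reuse of the chamber worries me next. GFP(ASV) may take about six hours to decay by half, so one sample's light would spill into the following samples and make a short burst resemble sustained release. I'll shift induced cells to buffer with neither nutrients nor signal, fit F(t) = A·exp(−kt) + background, and calculate ln(2)/k. For cells growing at rate µ with steady production, the settling half-time is ln(2)/(k + µ). Because resetting could take half a day, every sample gets fresh, uninduced exponential cells. I'll image for a minimum of six hours and select a reading time that suits dilute standards as well as concentrated ones.

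Then comes calibration. Sensitivity varies too widely to call 1 µM full scale. I'll run a solvent blank and a logarithmic series from about 1 nM to at least 10 µM, make sure it flattens, and place additional standards near the observed midpoint. Bead samples will be diluted into that responsive range.

For every condition I'll log intensity, fraction ON and growth. The fraction tops out earlier than intensity, and slower growth can brighten cells by diluting GFP less.

Lac promoters do work in some constructs, and results across labs are inconsistent. I'll verify our sensor's behaviour before spending any bead samples.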